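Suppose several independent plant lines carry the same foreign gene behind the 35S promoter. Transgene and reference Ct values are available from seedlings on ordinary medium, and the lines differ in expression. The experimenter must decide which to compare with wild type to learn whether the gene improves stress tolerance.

Picking the current leaders could get a protective gene dismissed as inactive. At steady state, transcript abundance equals the synthesis rate divided by the decay constant. Stress can change either, even with 35S, so unstressed abundance need not predict what is available during the test.

With PCR product doubling each cycle, relative abundance is proportional to 2^−ΔCt, where ΔCt = Ct(transgene) − mean Ct(references). Provided the references are unaffected by treatment, dividing stressed by control abundance gives:

Retention = 2^−(ΔCt stress − ΔCt control).

A two-cycle rise therefore leaves a quarter of the transcript. Protection depends on the amount remaining, so rank by stressed ΔCt, lowest first, and use retention to interpret the phenotype.

Both terms must be measured. Sample every line and wild type in both conditions, at the assay's dose, stage and timing, with at least three independent pools to distinguish loss from noise.

Because lines share a construct but differ in insertion site, a lone drop suggests the site. A common drop implicates the construct and makes a negative result inconclusive. How often this happens is unknown, so check each construct.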